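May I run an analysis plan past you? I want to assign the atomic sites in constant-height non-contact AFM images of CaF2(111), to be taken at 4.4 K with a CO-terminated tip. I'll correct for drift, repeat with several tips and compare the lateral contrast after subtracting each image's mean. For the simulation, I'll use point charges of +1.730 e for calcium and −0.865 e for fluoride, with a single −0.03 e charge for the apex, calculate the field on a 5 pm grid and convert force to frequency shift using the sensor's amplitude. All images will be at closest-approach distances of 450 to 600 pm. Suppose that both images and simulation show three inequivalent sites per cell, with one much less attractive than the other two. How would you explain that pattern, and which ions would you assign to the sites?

Your three sites follow from the F–Ca–F trilayer, whose layers occupy different lateral positions about 80 pm apart in height. With a 386 pm lattice, the lateral electrostatic contrast decays over roughly 53 pm, so each deeper layer is weighted by about 0.23. Including the charges, top fluoride, calcium and lower fluoride contribute roughly −1, +0.45 and −0.05. Summing their lattices gives relative potentials of roughly −1.2, +1.0 and +0.2 above the respective sites.

The single apex charge does omit Pauli repulsion, dispersion and the extended electron cloud. To change the assignment, these would have to rival the electrostatic corrugation. At 450 to 600 pm, overlap and CO bending should be negligible, while van der Waals attraction is mostly laterally uniform and removed by your mean subtraction. Spreading out the charge mainly rescales this nearly single-wavelength pattern, so treat −0.03 e as an effective value.

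I would assign the much less attractive site to top-layer fluoride, which repels the negative CO apex. The most attractive site is calcium. The intermediate site lies over the lower fluoride, whose own repulsion is too weak to offset the contribution from the surrounding ions.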